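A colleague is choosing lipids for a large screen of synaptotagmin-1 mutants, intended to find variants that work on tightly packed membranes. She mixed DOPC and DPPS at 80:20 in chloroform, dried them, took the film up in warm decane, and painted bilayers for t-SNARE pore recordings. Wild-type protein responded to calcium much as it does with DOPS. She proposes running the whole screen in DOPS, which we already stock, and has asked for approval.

The screen should wait, because her pilot may have contained little DPPS. This lipid is poorly soluble in decane, and neither chloroform nor warmth reliably keeps it dissolved. A DOPS-like response is itself a warning, since 20% DPPS should suppress calcium's effect through synaptotagmin-1. Screening in DOPS would remove the very barrier the mutants are meant to overcome.

She should repeat both compositions from 30 mM suspensions in pure water. For each cup, she mixes 5 µL with 1 µL of t-SNARE liposomes, covers the aperture, and dries it horizontally under vacuum for an hour. After mounting promptly, she fills the inside with 25 mM HEPES, 10 mM KCl, pH 7.4, and presses the top to unblock the hole. She then fills cis with 25 mM HEPES, 100 mM KCl, brushes neat decane across the opening, and exchanges the cis buffer once a bilayer forms.

Incorporation can only be inferred from these recordings, so she should confirm that wild-type synaptotagmin-1 loses its calcium response in DPPS while synaptotagmin-7 retains one. The screen can then use those DPPS membranes.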